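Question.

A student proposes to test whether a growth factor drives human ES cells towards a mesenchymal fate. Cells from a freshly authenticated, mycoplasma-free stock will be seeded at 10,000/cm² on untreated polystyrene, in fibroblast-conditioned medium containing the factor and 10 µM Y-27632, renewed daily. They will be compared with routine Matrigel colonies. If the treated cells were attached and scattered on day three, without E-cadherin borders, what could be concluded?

Model answer. Contamination by some other cell line is an unlikely explanation, given the authenticated stock.

However, the design reads identity from arrangement, in a culture whose background ingredients also affect arrangement. Whenever the background can produce the expected appearance, that appearance cannot be credited to the treatment. Here the inhibitor, plastic and medium all accompany the growth factor, and the colony control does not match them. The student could announce a change of fate in cells that have undergone none.

Nothing about the factor would follow. Sparse human ES cells in conditioned medium with continuous 10 µM Y-27632 already attach to untreated polystyrene and self-renew mostly as separate cells. Blocking ROCK weakens junctions that rely on myosin II, although how it permits attachment is unknown. On Matrigel, colonies persist at the same dose, so merely adding inhibitor to the existing control would not repair the comparison.

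The proper control has the same plastic, medium, density and inhibitor, and lacks only the factor. Stain both groups for Oct3/4 and Nanog, then replate them on Matrigel without inhibitor or factor. Cells that have only dispersed should retain both markers and rebuild colonies, and a test of three-germ-layer potential would confirm their pluripotency. A claim of differentiation needs loss of these properties and gain of lineage markers specifically in the treated group.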